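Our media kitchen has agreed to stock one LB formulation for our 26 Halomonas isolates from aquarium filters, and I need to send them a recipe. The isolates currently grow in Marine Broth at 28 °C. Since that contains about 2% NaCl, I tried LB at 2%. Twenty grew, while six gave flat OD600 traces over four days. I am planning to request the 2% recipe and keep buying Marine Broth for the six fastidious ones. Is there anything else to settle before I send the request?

Hold the request until you have tried 8% NaCl, which is the better-supported default for Halomonas in LB. The concentration that suffices in Marine Broth can be too low in a different base, so most of your six may not be fastidious at all.

Ask for a trial batch containing, per litre, 10 g tryptone, 5 g yeast extract and 80 g NaCl, including any salt in the powder. Preculture all 26 in this and your 2% recipe at 28 °C, with Marine Broth controls. Frozen stocks deserve a full 14 days.

Then follow replicate cultures from OD600 0.05 to their plateau, using a blank for each broth. Compare both exponential growth rate and peak density, and subculture any newly growing isolate in the same formulation to confirm it.

If 8% suits the collection, have the kitchen stock it and make small batches of 2% for isolates that prefer less salt. Reserve Marine Broth for those that grow in neither. Even for them, a nutrient requirement remains unproven until a specific addition restores growth.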